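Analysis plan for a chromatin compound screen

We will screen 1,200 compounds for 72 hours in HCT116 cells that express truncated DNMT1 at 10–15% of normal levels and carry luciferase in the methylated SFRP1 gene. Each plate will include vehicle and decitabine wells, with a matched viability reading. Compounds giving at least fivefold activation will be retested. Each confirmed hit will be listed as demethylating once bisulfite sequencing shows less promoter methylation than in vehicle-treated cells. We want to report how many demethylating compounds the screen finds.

The label "demethylating" in this plan rests on bisulfite sequencing, and luciferase only decides which compounds get sequenced. That matters in these cells, where EZH2, EED or class I HDAC inhibitors alone can raise the SFRP1 signal roughly tenfold or more with promoter methylation unchanged. A count based on light alone would be too high. Here, such a compound will pass the first stage and simply fail to earn the label, so the analysis can proceed as designed.

1. Review each plate for consistent vehicle wells and clear activation by decitabine. Repeat any plate on which those controls fail.

2. Subtract background from both readings, and divide each well's luminescence by its viability value. Divide that result by the median for the vehicle wells on the same plate to obtain fold activation.

3. Retest every compound that reaches fivefold in independent cultures, at the same dose and for the same 72 hours. Those that reach the cutoff again are confirmed reporter hits.

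4. Extract DNA from cells treated with each confirmed hit and from vehicle cells grown alongside them. Convert it with bisulfite, then amplify and sequence the same SFRP1 promoter region in all samples, applying the usual filter for incomplete conversion.

5. At each CpG, calculate percent methylation as 100 times the methylated reads divided by all informative reads. Average across the region for each culture, and compare the treated cultures with their vehicle controls.

6. List a compound as demethylating when its promoter methylation is lower than vehicle by more than replicate variation explains. List the others as reporter activators without detected demethylation.

The report will give the number of compounds screened, the number of confirmed reporter hits and the number that lowered methylation. That last figure is the count of SFRP1-demethylating compounds found, and it will be reported as planned.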